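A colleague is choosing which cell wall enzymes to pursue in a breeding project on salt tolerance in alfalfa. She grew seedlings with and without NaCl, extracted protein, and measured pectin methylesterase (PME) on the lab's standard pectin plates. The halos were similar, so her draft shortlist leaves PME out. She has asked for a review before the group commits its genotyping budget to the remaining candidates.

These plates do not justify removing PME. They measure extractable enzyme after its original ionic environment has been replaced. If salt stimulates existing PME, as it appears to in Arabidopsis, a responsive enzyme would give exactly this picture.

Before the budget is assigned, she should vary salt in the assay itself. She needs three or more independent extracts made with 500 mM KCl, so that controls never meet NaCl during extraction. Each goes onto both plain gels and gels supplemented with 100 mM NaCl, with matched protein, matched buffer volume and boiled controls. Larger halos from the same extract on salt would show direct stimulation.

She should then dot-blot pectin from treated and untreated seedlings with 2F4 and LM18. Stronger signals after salt, weakened by co-treating plants with calcium or epigallocatechin gallate, would suggest that the enzyme also responds in the wall.

If both checks are positive, PME belongs on the shortlist. They would not identify which PME gene to genotype or show that the response improves tolerance.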